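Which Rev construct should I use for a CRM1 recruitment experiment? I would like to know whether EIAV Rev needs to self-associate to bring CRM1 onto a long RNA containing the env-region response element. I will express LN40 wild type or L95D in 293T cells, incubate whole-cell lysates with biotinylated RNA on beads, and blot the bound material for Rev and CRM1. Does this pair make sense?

Most people would start with plain L95D beside wild type, and that is the right choice here.

The mutant causes trouble in export assays in intact human cells. It loses nuclear localization as well as self-association, so failed export cannot be assigned to multimerization. That is when you would add a nuclear localization signal or switch to E109K. You are offering the RNA to a whole-cell lysate, where Rev has no nuclear envelope to cross. L95D still binds both CRM1 and the env-region element in lysates.

Prepare the extracts identically and adjust them to equal Rev input and total protein, topping up with mock lysate. Include a no-Rev extract, beads alone and an unrelated RNA. After washing, blot input and bound fractions within the linear range of detection. Subtract background, then compare both bound Rev relative to input and CRM1 relative to bound Rev, since fewer Rev molecules on the RNA could themselves mean less CRM1. Go ahead with the two constructs you already have.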